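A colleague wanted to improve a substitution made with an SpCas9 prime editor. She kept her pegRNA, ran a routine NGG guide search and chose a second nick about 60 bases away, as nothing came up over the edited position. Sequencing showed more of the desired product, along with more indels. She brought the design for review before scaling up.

Search the edited sequence again, allowing NAG as well as NGG on the strand opposite the pegRNA protospacer, and test edit-specific guides before settling on this one. Her current guide also nicks unedited DNA, permitting simultaneous nicks. One whose PAM is created by the edit, or whose protospacer contains it near the PAM, mostly waits until editing has happened. SpCas9's weak recognition of NAG can be enough for this. The evidence is sparse, so she should confirm both low indels and better editing than the pegRNA alone gives.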